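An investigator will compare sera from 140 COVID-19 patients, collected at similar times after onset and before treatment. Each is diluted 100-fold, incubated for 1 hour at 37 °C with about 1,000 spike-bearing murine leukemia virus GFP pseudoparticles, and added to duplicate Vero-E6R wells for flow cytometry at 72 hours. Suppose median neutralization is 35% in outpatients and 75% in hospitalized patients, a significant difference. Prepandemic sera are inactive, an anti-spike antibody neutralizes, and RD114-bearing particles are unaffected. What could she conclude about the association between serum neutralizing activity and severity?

I'll start with whether anything runs out. At 100-fold dilution, roughly 0.1 to 1 μg/ml of anti-spike IgG would supply 10^10 to 10^12 molecules per well. Even if 1,000 infectious particles came with a million defective ones, they would carry only around 10^7 to 10^8 spikes, so antibody is in ample excess. Those 1,000 particles also face tens of thousands of cells and cannot spread, so GFP counts should track entry.

Could the surrogate mislead me? Retroviral particles differ from SARS-CoV-2 in spike density, which can shift apparent potency, and a single dilution flattens differences near 0% and 100%. But both medians sit in the responsive range. Assuming a simple inhibition curve, they imply roughly a five- to sixfold potency difference. Erasing that would take a similarly large bias favouring hospitalized patients' sera, which is unlikely because pseudotype and authentic-virus assays generally rank sera alike. The prepandemic and RD114 controls also argue against nonspecific inhibition.

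I think she can conclude that, at comparable times after onset and before treatment, hospitalized patients have greater spike-specific serum neutralizing activity than outpatients in this assay. That association does not give authentic-virus titres or show that antibodies worsen disease, since greater antigen exposure in severe illness could readily explain it.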